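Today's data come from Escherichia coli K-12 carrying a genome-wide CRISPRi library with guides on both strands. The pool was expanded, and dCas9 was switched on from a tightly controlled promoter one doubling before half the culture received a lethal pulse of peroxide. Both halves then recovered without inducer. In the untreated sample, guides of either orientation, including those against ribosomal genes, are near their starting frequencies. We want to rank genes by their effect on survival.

Which guides should carry the ranking? Ordinarily we choose those that pair with the coding strand, because they repress strongly. Before committing, ask whether they lasted long enough to be tested. When dCas9 is always on, strong guides against ribosomal genes disappear while the pool is growing. You then have to read those genes through their template-strand guides, whose mild knockdown can leave cells both viable and more tolerant of stress.

But look at our untreated sample. Repression was brief, and the strong guides are still there. We have no missing genes to recover, so we use the ordinary analysis, for the ribosome as for everything else.

Take log2 of each guide's stressed frequency over its untreated frequency. Average the coding-strand guides for each gene, requiring at least two with adequate counts, and leave the other strand out of that average. Subtract the mean of the non-targeting controls and divide by their standard deviation. Rank on that Z score, and test each gene against the controls by Mann-Whitney, correcting for multiple testing.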